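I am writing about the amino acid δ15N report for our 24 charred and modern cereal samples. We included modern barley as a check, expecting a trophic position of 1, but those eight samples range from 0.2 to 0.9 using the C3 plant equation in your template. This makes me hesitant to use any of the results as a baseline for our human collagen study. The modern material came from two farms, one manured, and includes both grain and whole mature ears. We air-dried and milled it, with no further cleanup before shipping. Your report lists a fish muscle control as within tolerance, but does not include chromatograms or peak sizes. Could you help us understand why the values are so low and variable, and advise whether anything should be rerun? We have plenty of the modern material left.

The likeliest explanation is that the template's plant constant does not suit your barley, although an analytical problem still needs excluding. The usual C3 equation assumes Glu is 8.4‰ below Phe. Your results imply gaps of about 9 to 14.5‰, and plants naturally vary by several per mil.

I would consider these causes, in order:

1. The offset depends on species and tissue. Lignin production can leave the remaining Phe enriched in 15N, and whole ears include lignified chaff. Plot Glu and Phe separately by tissue and farm. If the low positions belong to ears with high Phe, use grain alone. Manuring should raise both amino acids broadly together.
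2. Plant material may have interfered with the measurement. Carbohydrate-rich, low-protein samples can give small or overlapping peaks, which a fish control would not reveal. Cation exchange after hydrolysis usually helps. Your drying and milling were appropriate.
3. Drift or a batch offset is less likely given the control, but would show against run order and call for recalibration or repeats.

Before any reruns, we should send you the chromatograms, Glu and Phe peak sizes against the calibrated range, and replicate agreement, and confirm what cleanup was used.

I would then rerun grain and chaff separated from the same ears, one set per farm, plus the original powders that gave 0.2 and 0.9. About 1 g each is ample. Each hydrolysate should be split and run with and without cation exchange, alongside a flour control.

If the values hold with clean peaks, they are real, and your measured grain offset and its spread should replace the default. If cleanup shifts them by more than about 1‰, the full set needs repeating.

Please hold off using or rerunning the charred grain until then. It is potentially your most relevant baseline, but charring destroys much of the amino acid content, so yields and contamination need separate checks. If it fails those, use its bulk δ15N with the modern grain offset, allowing wider uncertainty.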